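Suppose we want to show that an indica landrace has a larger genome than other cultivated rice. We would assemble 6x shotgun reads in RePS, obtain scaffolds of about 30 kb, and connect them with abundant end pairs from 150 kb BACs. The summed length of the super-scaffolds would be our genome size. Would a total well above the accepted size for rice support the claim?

It would not, because this procedure can by itself make rice super-scaffolds nearly twice their proper length. A better one follows from how the links arise.

A BAC pair consists of two reads from opposite ends of one insert. It gives their separation and relative orientation, but says nothing about what lies between them. For insert length L, the inferred gap is L − a − b, where a and b are the portions of the insert lying within the two linked scaffolds.

With scaffold length S, a pair connects scaffolds roughly L/S places apart. Here that is 150/30 = 5, so scaffold 1 links to 6, and 2 links to 7. Extra clones mostly supply more jumps of that size.

The probable source of the inflation is that such chains stay separate while interleaving, each counting the other's sequence as gaps. Two chains crossing a region of length R would contribute about 2R. The scaffolder's treatment of long gaps may contribute too.

This suggests increasing S before using the BACs, and the following procedure works between indica and japonica drafts.

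1. Finish plasmid scaffolding and obtain a japonica assembly, even a fragmented one.
2. Align the two, and find scaffolds that unique anchors place consecutively.
3. Join them only where at least two pieces of evidence support the link.
4. Adopt the relative's order, orientation and approximate gap lengths, without copying any bases.
5. Add the BAC pairs, then anchor to the genetic map.
6. Compare the full span, gaps included, with an independent size estimate. Check marker order as well, though it cannot confirm local joins, and borrowed order may mask real rearrangements.

Borrowed gaps measure japonica, so they must be omitted from the landrace's size estimate. Highly repetitive reads will also remain unassembled. Build the assembly in this order, and test the claim of a larger genome with an independent measurement such as flow cytometry.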